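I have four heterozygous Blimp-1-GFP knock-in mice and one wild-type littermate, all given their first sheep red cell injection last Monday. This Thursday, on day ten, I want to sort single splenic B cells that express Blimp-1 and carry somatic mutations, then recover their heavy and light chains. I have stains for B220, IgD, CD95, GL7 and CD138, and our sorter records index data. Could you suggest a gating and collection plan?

Let GFP brightness decide which GL7-poor cells you keep. Differentiating cells seem to turn GL7 down, so insisting on it sacrifices a mutated population, while ignoring it lets in mostly germline dim cells.

1. Select B220-positive, IgD-low, CD95-positive cells at all GL7 levels.
2. Set the GFP cutoff on your littermate's germinal center cells. Divide the roughly 1.5 to 2 logs above it into dim and bright, guided by CD138 on the bright cells.
3. Among GL7-positive cells, keep both dim and bright. Among GL7-low or negative cells, keep only bright.
4. Exclude the conventional B220-intermediate, CD138-positive plasma cell cluster, which is largely unmutated on day ten. Refine its border using indexed B220, CD95 and CD138 values.
5. Deposit cells straight into PCR plates, because bright cells grow poorly on feeders.

The case for discarding GL7-negative dim cells is only lightly tested, so reserve wells for rejected fractions and follicular controls. For productive sequences, calculate 100 times germline mismatches divided by bases assessed, using quality scores of at least 30. Retain fractions where most cells exceed the follicular value.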